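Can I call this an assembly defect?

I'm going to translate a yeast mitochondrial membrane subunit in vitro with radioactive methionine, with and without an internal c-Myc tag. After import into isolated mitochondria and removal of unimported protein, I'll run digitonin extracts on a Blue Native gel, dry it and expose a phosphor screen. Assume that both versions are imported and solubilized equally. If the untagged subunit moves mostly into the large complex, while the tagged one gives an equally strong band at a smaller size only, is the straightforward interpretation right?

Yes. That pattern would mean that the tagged subunit enters the complex poorly or does not stay in it under your conditions.

The time to distrust an absent native band is when you rely on an antibody to see it. With the overproduced bacterial channel P66, for instance, antiserum fails to show one c-Myc mutant's full-size complex even though an antibody to the tag shows it.

Your signal comes from radioactive methionine within the subunit. Each labeled molecule contributes in the same way whether it is alone or surrounded by partners, so the distribution of counts follows the distribution of imported protein. A trace of complex could lie below background, but that would not alter the finding that most of the tagged subunit is in a smaller form.

Quantify as you normally would. Subtract background, divide the counts at the complex position by the total in that lane, and compare the two versions at the same import time. With the result you describe, go ahead and report impaired assembly or stability.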